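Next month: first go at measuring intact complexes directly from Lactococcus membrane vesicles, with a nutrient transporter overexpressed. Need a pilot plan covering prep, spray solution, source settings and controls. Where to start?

Start by making small vesicles from induced cells and an empty-vector control, and aim simply to find a charge series unique to the induced sample.

1. Digest the wall with lysozyme, disrupt at high pressure, clear debris and pellet membranes at 150,000 g for an hour. Confirm expression by gel or blot, and store aliquots in 10% glycerol.
2. On the day, make 100 to 200 nm vesicles by nitrogen cavitation for 20 minutes on ice, starting near 750 psi and going towards 1,500 if needed. Extrusion suits small volumes, and pulsed sonication on ice suits robust complexes. Check by DLS.
3. Exchange once or twice into 500 mM ammonium acetate, pH 7, with 5% (v/v) glycerol, at about 0.3 mg/mL protein. Glycerol limits clumping and supercharges mildly, probably enough to eject complexes from native membranes, which have far less lipid per protein than synthetic liposomes. The best amount is uncertain, so compare with and without at identical settings for resolved complexes and spray lifetime. Try the stronger glycerol carbonate at 1 to 2% only if release stays weak.
4. Spray from 4 to 5 micron tips at 1.2 to 1.6 kV. On a UHMR, start at 250 to 300 °C and low resolution, and step in-source trapping from 50 to 300 V. Release must precede the quadrupole if you want MS2.
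5. Run a soluble standard first, then the empty-vector vesicles and detergent-purified transporter as a mass reference. Confirm candidates by isolating them and ejecting subunits.

If you see only lipid, strip peripheral proteins with a salt wash and improve expression, or fall back on purified transporter in liposomes.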